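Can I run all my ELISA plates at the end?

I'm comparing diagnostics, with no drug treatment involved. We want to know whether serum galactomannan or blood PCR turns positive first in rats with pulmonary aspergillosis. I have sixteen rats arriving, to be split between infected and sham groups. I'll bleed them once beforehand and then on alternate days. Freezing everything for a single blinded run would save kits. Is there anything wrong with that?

Run the baselines first. A rat that is already positive has no interpretable time to positivity, and subtracting background won't reliably supply one. Uninfected rabbits can stay strongly positive. That evidence is thin and may not apply to rats, so check yours while you can still replace them.

Assay during acclimatization against a preset cutoff, starting from 0.5 and checked in uninfected rats. Rebleed positives and swap out persistent ones. Repeat within a day before inoculation, and see those results before assigning groups. Everything collected afterward can go into your blinded run.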